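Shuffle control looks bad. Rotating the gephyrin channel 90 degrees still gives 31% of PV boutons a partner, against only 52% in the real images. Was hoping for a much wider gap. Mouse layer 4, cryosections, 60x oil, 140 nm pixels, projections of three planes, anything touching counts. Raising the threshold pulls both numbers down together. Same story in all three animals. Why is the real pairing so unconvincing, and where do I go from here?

Your scoring is probably too permissive for such dense neuropil. Projecting three planes merges objects at different depths, and accepting any touch lets a bouton claim its neighbors' gephyrin. Thresholding removes true and accidental partners together, which fits what you see. Still, a 21-point gap in all three animals indicates real association.

Start by reanalyzing the unprojected planes. Measure from each gephyrin center to the nearest bouton edge, and plot real and shuffled distances. Look for an excess within roughly 200 to 300 nm, choose a cutoff on a few images, and apply it to the rest. Replace rotation with repeated shifts of 1 to 2 µm within a neuropil mask, since rotation misaligns cell bodies and vessels.

The low 52% suggests a second problem: some objects may not be boutons. PV also fills axons and dendrites, so require VGAT colabeling or use synaptotagmin-2. Three planes also miss partners just above or below. Next time, collect 3 to 5 µm stacks with 70 to 90 nm pixels and 0.2 to 0.3 µm steps, exclude boutons cut by the stack boundaries, and check channel registration with beads. Even then, expect some unpaired boutons, because gephyrin is undetectable at perhaps a fifth to a third of somatic PV synapses and a smaller share of dendritic ones.

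The quickest way to separate scoring from staining is to inspect obvious baskets around somata, where most boutons, but not all, should face gephyrin. If they do, fix the analysis. If they don't, and neuropil puncta are also weak, try shorter fixation or antigen retrieval. If nearby puncta are bright, co-stain for GABA-A receptor α1 and count receptor-apposed boutons even when they lack gephyrin. Should good staining and 3D scoring still leave a narrow gap, validate a subset with Airyscan or expansion microscopy.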